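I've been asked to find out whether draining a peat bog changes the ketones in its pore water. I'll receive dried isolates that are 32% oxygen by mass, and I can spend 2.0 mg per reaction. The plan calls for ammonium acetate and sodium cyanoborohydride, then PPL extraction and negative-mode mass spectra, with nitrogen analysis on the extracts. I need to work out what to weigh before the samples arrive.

My instinct is to add plenty, but I'll only see what survives cleanup. With river reference material, raising both reagents fivefold above the usual recipe can cut the nitrogen-containing signal roughly in half. The reason is unsettled, and I can't assume peat does the same. If it does, I could mistake too much reagent for too little.

Each portion holds 0.040 mmol of oxygen. Starting at 10 equivalents of acetate and 2 of reductant means weighing 30.8 mg and 5.03 mg.

I'll pool some isolate and run 48-hour duplicates at 0/0, 2/0.4, 10/2 and 50/10. Another pair will react at 10/2 and be raised to 50/10 just before workup, to test whether the excess matters after the reaction. I'll acidify in the hood because of hydrogen cyanide, note the pH before extraction, and compare signal and extracted nitrogen per carbon.

If the top dose holds up, I'll take the lowest dose giving the maximum. If it and the late-addition pair both fall, I'll try pH correction or desalting and retest. If it alone falls, I'll stay near 10/2 and get any extra conversion from a longer reaction.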